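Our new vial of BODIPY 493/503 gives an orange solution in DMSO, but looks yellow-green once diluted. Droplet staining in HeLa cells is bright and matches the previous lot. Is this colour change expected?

Yes, that's expected, and bright droplet staining that matches your previous lot is the best evidence that the vial is fine.

The change is a concentration effect. BODIPY 493/503 absorbs strongly in the blue and blue-green, so a concentrated stock removes a broad slice of the spectrum and looks orange. It also reabsorbs much of its own emission. Once diluted, it absorbs far less, and you see a pale yellow solution with the green fluorescence showing through.

Carry on with your usual protocol. Keep the stock in small, tightly capped aliquots at -20 °C in the dark, and let each warm up before opening, since DMSO takes up water. Make the working solution just before use and mix it well, because the dye gradually comes out of aqueous buffer and can leave bright specks.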